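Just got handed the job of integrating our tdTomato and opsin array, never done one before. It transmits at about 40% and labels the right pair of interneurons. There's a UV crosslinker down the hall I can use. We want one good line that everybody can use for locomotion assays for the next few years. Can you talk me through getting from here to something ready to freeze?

I'd UV irradiate, screen for 100% transmission, and outcross several independent integrants before choosing one. Allow about two months. Your 40% array is well suited, because integrants will stand out clearly.

- Put about 100 fluorescent L4s on unseeded plates, since bacteria shield them. Irradiate with the lid off at 254 nm, using 300 J/m² (usually 300 on a display reading in units of 100 µJ/cm²). Bulbs vary, so try 200 and 400 too. You want some dead embryos but plenty of viable progeny.
- Recover them on food at 20°C, about five per plate, and track which plate each line comes from.
- Single 200 to 300 fluorescent F1s, and keep plates with roughly 75% or more fluorescent F2s.
- Single six to eight fluorescent F2s from each candidate. Keep those giving 100% fluorescent progeny, and confirm for two more generations. Expect only a few integrants.
- Outcross two or three independent lines four to six times to your lab's N2, then make them homozygous again. This removes most UV mutations, which could affect locomotion.

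If scoring F1 plates is too laborious, let the irradiated populations starve, chunk them for a few generations, then single about 200 fluorescent animals and look for 100% transmission. That is easier, but lines from the same plate may be siblings. If two rounds fail, try gamma or X-rays at about 40 Gy. A single-copy insertion is more stable, but may express too little opsin.

Choose the line with expression confined to your interneurons, normal speed and reversals compared with N2, and a consistent light response. Test on all-trans retinal (commonly 100 µM in the seeding culture, kept dark) alongside controls without it. Independent lines behaving alike argue against an insertion site effect.

Some integrants disturb neuron development when homozygous, so compare the interneurons' cell bodies and processes in homozygotes and heterozygotes, and recheck in any mutant you later cross in. If only homozygotes look abnormal, choose another line, or assay fluorescent progeny of homozygous males mated to hermaphrodites lacking the transgene.

Freeze the original array now. Freeze several vials of the winner and a backup from freshly starved, L1-rich plates, test thaw one, and have people rethaw every few months, since arrays can silence.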